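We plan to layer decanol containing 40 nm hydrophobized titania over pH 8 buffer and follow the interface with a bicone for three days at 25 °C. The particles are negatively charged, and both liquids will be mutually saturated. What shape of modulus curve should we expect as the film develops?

Your probe will feel whatever touches the interface, and such measurements credit a structure with material that merely rests on it. Loose pigment on a purified photosynthetic complex, for instance, appears in its spectrum as though built in.

Here, dense titania could fall onto the interface and give an endless rise that resembles film growth. Negative silica in octanol probably does this: the interface repels it, but dissolved water appears to make it aggregate and sink. For titania in decanol this is only a suspicion, but saturating the oil could make matters worse.

First stand dispersions in dry, partly wet and saturated decanol, and in dry decanol over buffer, for three days. Track haze and supernatant concentration. If water promotes settling, start dry and interpret only the period before appreciable deposition. Check adsorption separately by pendant drop tension against a particle-free blank.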